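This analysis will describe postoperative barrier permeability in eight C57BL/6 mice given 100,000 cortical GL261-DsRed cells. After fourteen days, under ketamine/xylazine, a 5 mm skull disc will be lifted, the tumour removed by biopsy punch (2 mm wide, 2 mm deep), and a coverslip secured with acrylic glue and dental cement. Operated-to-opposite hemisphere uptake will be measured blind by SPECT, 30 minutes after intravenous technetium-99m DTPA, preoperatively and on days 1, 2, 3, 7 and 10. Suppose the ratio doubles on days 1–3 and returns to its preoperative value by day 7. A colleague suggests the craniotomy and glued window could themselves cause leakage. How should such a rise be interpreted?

I start with where the tracer can go. Technetium-99m DTPA is small and hydrophilic, clears through the kidneys and is largely excluded by an intact blood–brain barrier. At 30 minutes, counts on the operated side could come from blood, leaky brain, fluid in the cavity or healing tissue above it. The opposite hemisphere corrects reasonably for dose and clearance, and tracer entering the cavity still largely reflects leaking vessels nearby.

Could the window produce the rise? Lifting bone and applying glue can irritate the meninges and superficial cortex. To change the reading, however, that would have to rival a punch that severs vessels through 2 mm of tumour and brain, leaving an injured rim. I expect the window to contribute the smaller share. It is also part of the operation whose aftermath is being described, so a window-only group is needed only to assign a specific fraction to resection.

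I also wonder about spillover from the scalp and dura, which have no such barrier. That could matter with a loosely drawn region, so I would keep the region inside the brain and check that uptake follows the cavity at depth rather than forming a superficial cap.

I would interpret the doubling as a real, transient increase in local barrier permeability after surgery, most likely driven by the resection, present on days 1–3 and subsiding by day 7. Because the preoperative brain already contained a potentially leaky tumour, returning to that value means the extra leakage has resolved, without establishing that the barrier is fully intact.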